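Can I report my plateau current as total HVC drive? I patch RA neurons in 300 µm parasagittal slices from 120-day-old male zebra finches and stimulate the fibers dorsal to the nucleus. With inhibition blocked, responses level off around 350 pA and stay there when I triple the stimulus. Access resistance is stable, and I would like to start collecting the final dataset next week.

A plateau arises once you have recruited every axon that survived slicing. HVC axons can leave a parasagittal section even though both nuclei sit similarly far from the midline, so yours may understate the drive. Try gluing each hemisphere's medial face to a ramp of about 26°, dorsal edge downhill. Evidence for this angle is thin, so first cut one side flat and the other tilted, and compare maximal currents under identical conditions. Adopt the plane giving larger maxima with similar single-fiber currents, and report the result as a lower bound.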